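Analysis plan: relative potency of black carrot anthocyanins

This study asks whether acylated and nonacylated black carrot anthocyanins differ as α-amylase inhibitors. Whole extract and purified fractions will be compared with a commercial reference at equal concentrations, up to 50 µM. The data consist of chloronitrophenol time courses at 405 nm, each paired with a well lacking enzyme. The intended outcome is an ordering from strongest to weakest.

Optical rates at or above the control will be classed as unresolved. Extracts and purified fractions alike can make product release look faster than it is, masking modest inhibition even after blank subtraction.

Every unresolved preparation will go to single-injection calorimetry before ranking, together with the reference. Reactions at 37 °C will contain about 1 mM substrate (S0) and either no inhibitor or 100 µM inhibitor. One injection will bring enzyme to roughly 5 nM, and recording will continue until heat production ends.

Baseline-corrected power P will be integrated into running heat Q and final heat Qtot. Rate equals S0 × P/Qtot, and remaining substrate equals S0 × (1 − Q/Qtot). Provided final heats are similar to the control's, rates will be compared at matched substrate levels.

Because laboratories have had mixed results, masking will be tested directly by repeating calorimetry at the optical assay's concentration. Calorimetric rankings will take precedence if inhibition at that dose is invisible optically. No mechanism or inhibition constant will be inferred from a single concentration.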